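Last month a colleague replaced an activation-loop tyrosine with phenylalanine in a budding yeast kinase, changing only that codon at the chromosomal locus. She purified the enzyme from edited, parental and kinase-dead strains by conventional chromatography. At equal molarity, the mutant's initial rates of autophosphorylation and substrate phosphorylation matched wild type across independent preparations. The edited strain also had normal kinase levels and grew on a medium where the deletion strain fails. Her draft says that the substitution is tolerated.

Her conclusion stands. I would hesitate if the activity came from a single kind of fusion protein, since a conservative mutant can look healthy attached to MBP and nearly dead attached to GST, with wild type giving no warning. Here only one codon was changed, so the enzyme she assayed was the cell's own untagged protein. There is no fusion partner to hide a defect, and the growth test agrees with the biochemistry. Building tagged versions would add nothing to this claim.

She should finish the analysis in the normal way. For each preparation, she should subtract the kinase-dead rate from the mutant and parental rates, divide the first result by the second, and plot the ratios with their spread. The growth data and protein levels belong alongside that plot.

Her wording is also suitably narrow. It says that phenylalanine supports activity and function under the conditions tested, and leaves open whether the tyrosine is ever phosphorylated. I recommend submitting the section without further experiments.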